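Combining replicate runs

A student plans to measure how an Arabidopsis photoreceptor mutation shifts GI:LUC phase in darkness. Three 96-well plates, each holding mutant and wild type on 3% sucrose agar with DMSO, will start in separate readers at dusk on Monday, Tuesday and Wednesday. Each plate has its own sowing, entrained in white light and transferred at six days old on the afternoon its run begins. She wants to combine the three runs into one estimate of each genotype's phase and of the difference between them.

The usual approach is to express phase relative to each run's starting dusk and treat the runs as replicates. Its flaw appears when plates are loaded together and then wait their turn under light/dark cycles. In Arabidopsis on this medium, each of the first three extra cycles in the wells delays GI:LUC phase in darkness by roughly an hour, so later plates pull the combined phase later.

In the student's design, however, sowing and transfer move with the start date. Every seedling enters darkness at six days old, a few hours after reaching its well. Wednesday's plants are no older than Monday's were and have spent no longer in the plate. The source of the delay is absent, and the runs are ordinary replicates.

She should therefore fit the traces, measure phase from each plate's own starting dusk, and calculate the two genotype means and their difference within each run. She should then average these across the three runs and report them with confidence intervals, keeping her timetable as it stands.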